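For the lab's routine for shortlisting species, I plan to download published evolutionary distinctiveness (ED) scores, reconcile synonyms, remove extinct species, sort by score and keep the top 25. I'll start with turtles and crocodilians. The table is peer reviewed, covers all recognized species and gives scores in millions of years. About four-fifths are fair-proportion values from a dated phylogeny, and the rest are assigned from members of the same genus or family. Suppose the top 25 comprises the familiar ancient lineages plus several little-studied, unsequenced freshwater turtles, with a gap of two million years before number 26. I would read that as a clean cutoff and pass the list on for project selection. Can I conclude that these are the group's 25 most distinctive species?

Let's see what could move a species across that line. Synonyms are being reconciled, coverage is complete and the units agree. Removing extinct species without recalculating could leave their surviving relatives undervalued, if the extinct ones shared branches in the original calculation. So it matters how these numbers were made.

Fair proportion divides each branch's length among its descendants, and a species scores highly by having long branches that it shares with few others. But a fifth of these scores were assigned from relatives, and that presumably includes your unsequenced turtles. Their high values tell us that their relatives are distinctive, without establishing when they themselves diverged.

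Could borrowing still be close enough? Imagine a sequenced turtle alone on an 80-million-year branch, with an unsequenced congener assigned a similar score. If they actually split ten million years ago, each gets ten plus half of seventy, or 45, from that part of the tree. The borrowed score is then 35 million years too high. So is the sequenced turtle's, if its score was calculated without the congener. Your unsequenced species might really be ancient, but the assignment can't show that.

Does the gap rescue the cutoff? Two million years is small beside that possible error, and relatives given similar values can move as a block, leaving a tidy gap below them. Results are mixed, though, on how far off borrowed scores really run. Peer review doesn't make those estimates any more precise.

So you can call these the 25 highest published scores, but you can't yet call them the 25 most distinctive species. I'd have the routine flag assigned scores, along with any close relatives whose scores depend on missing or extinct species. Then pass the list on with those places marked provisional and the next tree-scored species included as contenders, so that nobody selects a project on a borrowed score alone.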